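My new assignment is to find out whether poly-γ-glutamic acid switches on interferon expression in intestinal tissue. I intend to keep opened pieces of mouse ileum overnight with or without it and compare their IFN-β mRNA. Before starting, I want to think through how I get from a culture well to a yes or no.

These numbers usually come from tissue lifted out of medium that is then discarded. But ileum can shed villi, and with this treatment IFN-β rises in the shed villi while the remainder looks unresponsive.

I'll match treated and control pieces for Peyer's patches, then try spinning the medium plus cold PBS rinses at 500 × g for 5 minutes at 4 °C. If microscopy shows the villi pelleted, I'll lyse them immediately. If they're still suspended, I'll adjust the spin first. I'll assay villi and remaining tissue separately before answering.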